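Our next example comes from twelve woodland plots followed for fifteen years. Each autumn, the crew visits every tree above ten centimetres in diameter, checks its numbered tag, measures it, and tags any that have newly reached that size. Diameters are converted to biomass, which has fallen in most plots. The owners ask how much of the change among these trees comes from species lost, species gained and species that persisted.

These numbers come from a complete census. When we catch only a fraction of a community, species appear and vanish by chance, and we need a baseline made by randomly halving each sample. Here, however, every qualifying tree is accounted for, so that source of noise is absent. Go ahead and partition the full records. Loss is minus the earlier biomass of species that dropped out, gain is the later biomass of new species, and the remaining change belongs to persisting species. The answer describes trees above the size threshold in these plots.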